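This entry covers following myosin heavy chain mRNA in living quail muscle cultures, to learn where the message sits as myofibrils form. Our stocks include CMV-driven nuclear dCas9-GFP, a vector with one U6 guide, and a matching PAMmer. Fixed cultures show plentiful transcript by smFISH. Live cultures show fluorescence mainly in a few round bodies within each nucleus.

1. Put three to six complete guide cassettes on one plasmid, each with a U6 promoter, the same spacer, a scaffold and a terminator. One cassette can leave most CMV-driven dCas9 unloaded, and unloaded protein gathers in nucleoli however plentiful the transcript is.
2. Join the cassettes by Gibson assembly with unique linkers and include an mCherry marker. Use recombination-deficient bacteria and verify the count, because repeats can be lost.
3. Switch to Tet-On dCas9 if possible, since surplus protein leaks out as background. Titrate doxycycline from about 1 µg/mL until guide-free cells have visible nuclei and dark cytoplasm.
4. Deliver the plasmid with the PAMmer, because guide alone relocates dCas9 only partly. Image about 24 hours later.
5. Divide background-subtracted cytoplasmic intensity by background-subtracted nuclear intensity in about 100 marked cells per condition. Compare one, three and six copies with matched non-targeting controls, because the supporting evidence comes mainly from human U2OS cells.
6. Confirm smFISH colocalization and unchanged myosin RNA and protein, since relocation alone proves neither specificity nor harmlessness.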